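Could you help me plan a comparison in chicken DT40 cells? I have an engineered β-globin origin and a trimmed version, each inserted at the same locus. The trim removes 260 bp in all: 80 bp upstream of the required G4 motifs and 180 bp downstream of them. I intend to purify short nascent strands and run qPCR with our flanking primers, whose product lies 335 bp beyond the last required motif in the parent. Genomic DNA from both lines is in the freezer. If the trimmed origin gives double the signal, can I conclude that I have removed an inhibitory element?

A hasty reading would credit the trimmed origin with extra initiation when most of the gain may come from where you measured. Your deletion pulls the amplicon toward the G4 motifs. In DT40 cells, a shortened β-globin origin reads about twice as high some 150 bp past its last required motif as it does just under 200 bp further out. Identical primers could therefore give you a doubling without any inhibitory element.

1. Map the distances on the edited sequences. Count from the last required G4 to the amplicon, going 3′ along the G-rich strand, with the same landmarks in both constructs. Only the 180 bp removed from that interval counts. Your product lies at 335 bp in the parent and at 335 − 180 = 155 bp in the trimmed origin.

2. Design a second pair for the trimmed line, about 180 bp further into the flank, so that its product also lies near 335 bp. This is the step that makes the biggest difference. Do not move it by the full 260 bp, because the upstream cut has no effect on this spacing.

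3. Calibrate each pair on genomic DNA from the line in which you will use it. Otherwise, unequal amplification efficiency could pass for an effect of position.

4. Run the nascent strand samples, and compare the parent measured with your existing pair against the trimmed origin measured with the new one. Do not just halve the old pair's reading, since twofold is not a correction factor.

Expect matching to remove most of an excess produced by the shorter spacing. It does assume that initiation stays in the same place relative to the motifs, which would be a particular concern if you later switched a G4 to the other strand. For this trim, order the second pair and judge the inhibitory element on the two readings taken near 335 bp.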